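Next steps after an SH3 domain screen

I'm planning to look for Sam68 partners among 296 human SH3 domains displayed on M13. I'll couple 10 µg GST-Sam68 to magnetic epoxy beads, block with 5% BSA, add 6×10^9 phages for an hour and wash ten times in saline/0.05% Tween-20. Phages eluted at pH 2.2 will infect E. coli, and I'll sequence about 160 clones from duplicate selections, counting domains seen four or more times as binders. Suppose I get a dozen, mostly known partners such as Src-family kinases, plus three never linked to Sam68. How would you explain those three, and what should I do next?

The three are most likely additional SH3 domains that bind Sam68 in vitro. Retest them individually by phage ELISA against GST-Sam68, GST and BSA, then take confirmed binders into co-immunoprecipitation with full-length proteins.

Sam68 has several proline-rich motifs, so further partners are unsurprising. Could these be sticky or fast-growing phages instead? A single selection round gives growth advantages little chance to compound, and a list dominated by known partners indicates that Sam68 binding drove recovery. Four hits also far exceed the roughly 0.5 expected per domain from an even library. An individual clone could still bind GST or the blocker, which the routine retest will reveal. Prioritise domains recovered in both selections.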